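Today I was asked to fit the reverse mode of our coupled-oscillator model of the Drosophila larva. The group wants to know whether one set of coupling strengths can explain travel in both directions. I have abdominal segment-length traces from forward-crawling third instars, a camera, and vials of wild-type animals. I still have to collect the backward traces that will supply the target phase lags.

My fit depends on lags from a sustained rhythm, and spontaneous reversals of one or two waves would give me mostly starts and stops. I'll fasten one filament of dental floss around each thorax and film with it still attached, which should produce backward bouts of 3–10 waves. I'll fit only straight bouts. Abdominal phasing under this constriction is not detectably different from the isolated nervous system's, so it suits a coupling model. I can't assume the period is natural, though. Handling guidance is thin, so I'll work out tightness on spare larvae first.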